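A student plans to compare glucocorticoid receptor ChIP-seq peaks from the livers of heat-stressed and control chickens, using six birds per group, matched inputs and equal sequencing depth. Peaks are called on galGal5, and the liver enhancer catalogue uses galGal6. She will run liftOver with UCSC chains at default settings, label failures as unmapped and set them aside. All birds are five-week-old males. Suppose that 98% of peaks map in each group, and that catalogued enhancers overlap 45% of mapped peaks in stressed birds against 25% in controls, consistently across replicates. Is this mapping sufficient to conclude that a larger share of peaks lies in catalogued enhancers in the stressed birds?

We can start with the peaks that were set aside, since they could be unusually rich or poor in enhancers. Of every 1,000 peaks in stressed birds, 980 map and 441 overlap an enhancer. Allowing the missing 20 to fall either way puts the true share between 44.1% and 46.1%. In controls, 245 overlap, giving a range of 24.5% to 26.5%. Even if we make every failure count against the conclusion, the stressed birds lead by 17.6 percentage points.

Next we consider peaks that map to the wrong place. Default liftOver requires 95% of an interval's bases to remap and does not return multiple placements, and these are two assemblies of the same species. A few errors in repeats or rearranged regions are possible, but both groups pass through the same chains. To close the gap, errors would have to affect a large fraction of peaks and strongly favour one group, which is implausible when the conversion is this complete.

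We should also ask about sequence missing from galGal5, such as parts of the GC-rich microchromosomes. Sites there would never have become peaks and so would not appear among the failures. That limits which part of the genome was surveyed, equally for both groups, but does not alter the comparison among called peaks. All the birds are male, so sex-chromosome dosage is matched. Matched inputs and equal depth remove obvious technical imbalances, and agreement across replicates rules out one unusual bird driving the result. Differences in peak number or width could help explain why the shares differ, but liftOver would simply carry those over.

The risk that coordinate conversion produced this difference is negligible. The mapping is sufficient, and she can conclude that a larger share of called peaks overlaps catalogued enhancers in the stressed birds.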